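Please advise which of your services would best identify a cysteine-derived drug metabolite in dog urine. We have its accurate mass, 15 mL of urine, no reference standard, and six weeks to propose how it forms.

The best fit is metabolite identification by high-resolution LC-MS/MS, with isolation and NMR held in reserve. It needs no reference standard, usually takes under 1 mL of urine, and often supports a proposed pathway, although it may not establish the attachment position.

Aim to spend the first two weeks comparing its fragmentation with the parent drug's in both polarities, and searching for the related glutathione, cysteinylglycine and N-acetylcysteine conjugates. Finding these would support glutathione conjugation followed by peptide trimming, the usual route.

In parallel, request incubations with dog liver microsomes or S9 and glutathione, with and without NADPH. Dependence on NADPH points to metabolic activation, while adducts in enzyme-free controls with glutathione or cysteine indicate direct reactivity.

If the position remains unclear, start isolation by week three. Cryoprobe NMR generally needs tens of micrograms of pure material, so your urine would need to contain several micrograms per millilitre. Below that, scaling up an incubation or synthesising the likeliest candidate is more promising, so confirm lead times at the outset.

Please send the parent structure, accurate mass, dosing details, some parent compound and predose urine if available. Meanwhile, freeze the sample in aliquots at −80 °C, reserving about 12 mL for isolation.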